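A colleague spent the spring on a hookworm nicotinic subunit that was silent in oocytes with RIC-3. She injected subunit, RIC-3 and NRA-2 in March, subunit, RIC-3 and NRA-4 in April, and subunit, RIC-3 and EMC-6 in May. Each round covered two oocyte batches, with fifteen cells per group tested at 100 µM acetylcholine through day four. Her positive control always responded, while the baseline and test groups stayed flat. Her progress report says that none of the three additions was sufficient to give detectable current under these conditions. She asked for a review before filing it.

Her conclusion stands. A negative result with accessory proteins deserves suspicion when several candidates shared the same oocytes. They can then interfere with one another, hiding a protein that would have restored current by itself, and the remedy is to retest them apart.

Her injection records show that no oocyte received more than one candidate on top of RIC-3. There was thus no second candidate present to mask a rescue, and the flat traces can be read in the ordinary way. The responding controls show that the oocytes and rig were working. Recording through day four allowed for slow expression, and the second batch guards against one poor set of cells. Running the candidates in different months does no harm here, since each had its own controls and she is not ranking amplitudes.

Her wording is also suitably narrow, as it makes no claim that the subunit can never function. She should file the report as written, without repeating these groups. If the project continues, pairs of helpers are a sensible next experiment.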